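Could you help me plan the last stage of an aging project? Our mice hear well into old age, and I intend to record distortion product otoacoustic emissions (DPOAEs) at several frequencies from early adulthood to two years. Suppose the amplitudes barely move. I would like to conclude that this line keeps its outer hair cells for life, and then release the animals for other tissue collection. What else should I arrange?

Arrange to fix the cochleae, because your conclusion needs cell counts. In aging mice that hear well but slowly lose outer hair cells from the apex, DPOAEs can remain nearly youthful with roughly half to three quarters of those cells gone at the nominally matching place. Why is unknown. Your line may or may not behave this way, and steady amplitudes cannot tell you which.

Take the recorded ears, along with ears from 2-month-old mice of the same line. Label them with anti-myosin VI antibody and phalloidin. At 0.4, 1.0, 2.0 and 4.3 mm from the apex, nominally 4, 8, 16 and 32 kHz, count inner and outer hair cells separately over 100 μm. Percent survival is 100 × count / mean young count at that place. Set each value beside the amplitude change at its frequency, and accept a low count even where the emission looks normal.

Claim survival only at places where the counts support it. If you cannot count, report maintained emissions and state that substantial outer hair cell loss cannot be excluded.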